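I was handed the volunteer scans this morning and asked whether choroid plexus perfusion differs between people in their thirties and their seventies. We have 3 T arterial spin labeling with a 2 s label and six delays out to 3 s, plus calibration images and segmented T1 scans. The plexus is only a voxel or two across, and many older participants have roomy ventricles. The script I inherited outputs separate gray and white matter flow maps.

That script assumes the fluid around the plexus contributes nothing. But labeled water crosses into CSF and survives for seconds, so a two-tissue fit could put plexus signal about 30% high, perhaps 40% with long labeling and delays. Different ventricle sizes could then masquerade as an age effect. Above all, I need a CSF column.

I'll move all three fractions into perfusion space and confirm that the plexus is labeled gray. After fitting a Buxton model with an arterial component and subtracting that component, I'll solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF for the pure signals m, by least squares in 5×5 patches at each delay. Flow comes from a kinetic fit to mGM over the plexus and adjoining fluid.

It will be tempting to call mCSF exchange, but leftover arterial signal lands there too, so I won't.

The accuracy gain has only simulation support. I'll also run the two-column version, check that the differences cluster around ventricles and sulci, and see whether the age comparison changes.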